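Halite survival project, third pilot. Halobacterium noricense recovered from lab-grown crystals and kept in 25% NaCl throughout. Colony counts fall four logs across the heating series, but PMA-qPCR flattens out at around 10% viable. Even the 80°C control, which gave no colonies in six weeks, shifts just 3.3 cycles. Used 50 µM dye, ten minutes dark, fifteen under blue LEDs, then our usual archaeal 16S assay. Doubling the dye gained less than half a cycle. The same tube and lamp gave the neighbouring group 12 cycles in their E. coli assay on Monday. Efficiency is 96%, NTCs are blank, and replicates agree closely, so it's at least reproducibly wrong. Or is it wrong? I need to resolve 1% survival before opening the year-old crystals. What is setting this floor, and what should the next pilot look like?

The floor is very likely an artefact. High salt weakens PMA, which the E. coli assay wouldn't reveal, the S-layer probably hinders dye entry into dead cells, and a short amplicon can escape modification. Doubling the dye argues against simple shortage.

I would tackle all three together. Gently resuspend pellets in 2 M NaCl, 25 mM KCl and 15% sucrose, which supports the cells. Go no lower in salt. Add EDTA to 5 mM for ten minutes to disaggregate the S-layer, and check microscopically that live cells become round spheroplasts. Then use 50 µM PMA and amplify about 580 bp, since strong suppression needs both spheroplasting and a long target.

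This is an H. salinarum recipe, so validate it for H. noricense with these comparisons, each with and without PMA:

- Treat live, crystal-recovered and 80°C cells in brine and as spheroplasts. Live cells should barely shift. Plate beforehand as a cross-check, since damaging stressed survivors would understate survival.
- Compare both amplicons, 15 and 40 minutes of light on ice, and one dye and light round with two. Keep suspensions thin and crystal-free so light penetrates.
- If the floor persists, treat purified DNA in low-salt and sucrose buffers, desalting before qPCR. Poor suppression only in the latter implicates the buffer. Good suppression in both implicates permeability, and heat may poorly mimic death in halite.

Then test the best conditions on 100, 10, 1, 0.1 and 0% live cells in a killed background. Since 1% corresponds to about 6.8 cycles, aim for a killed shift of at least 10.

Keep the old crystals closed until that works. Otherwise, use plates or most probable number cultures, which resolve 1% easily but count only culturable cells.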